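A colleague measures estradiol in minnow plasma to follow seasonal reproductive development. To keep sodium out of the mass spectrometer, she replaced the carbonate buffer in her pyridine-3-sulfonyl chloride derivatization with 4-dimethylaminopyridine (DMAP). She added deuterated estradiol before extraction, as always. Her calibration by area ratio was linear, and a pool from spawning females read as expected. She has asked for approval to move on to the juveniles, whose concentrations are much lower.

An area ratio stays the same when analyte and internal standard both derivatize poorly, so her checks say little about sensitivity. With this sulfonyl chloride, DMAP can be expected to give somewhat under half the product that carbonate does. At unchanged noise, that raises the quantification limit two- to threefold, which matters for the juveniles.

She should switch to quinuclidine free base in acetonitrile, which ought to restore the yield without sodium. Changing to dansyl chloride would only narrow DMAP's shortfall, and its success with the aryl fluoride MPDNP-F does not transfer to these reagents.

She needs enough quinuclidine to neutralize the liberated HCl, and one more equivalent if her reagent is a hydrochloride. Taking 60 °C for 15 minutes as a provisional start, she should vary time and base concentration until the response stops rising.

Support for this choice is narrow, so she should verify it in equally spiked minnow extracts against carbonate, with identical desalting. Approval should wait for comparable absolute product areas and a quantification limit established in plasma.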